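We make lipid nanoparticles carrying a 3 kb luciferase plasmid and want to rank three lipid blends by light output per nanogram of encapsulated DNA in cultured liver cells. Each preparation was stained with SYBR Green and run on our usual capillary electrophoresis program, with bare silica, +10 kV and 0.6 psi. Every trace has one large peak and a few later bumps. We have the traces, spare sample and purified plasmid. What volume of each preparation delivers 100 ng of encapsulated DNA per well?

The volume is 100 ng divided by (total concentration − free concentration), so first ask whether these traces can reveal free DNA.

A species travels at roughly v = u + (μeo + μ)E, where u is the pressure-driven velocity, μeo the electroosmotic mobility, μ its own mobility and E the field. At pH 8, plasmid and particles both have μ near −4 × 10⁻⁸ m²/V·s. Both also fluoresce, apparently because dye enters intact particles. Your large peak can therefore contain both, even though this program resolves free mRNA. Calling it all encapsulated would underdose the leakiest blend.

Now suppress μeo and reverse E. In a 50 µm capillary, 40 cm long, pressure supplies about 0.8 mm/s and electrophoresis adds about 1 mm/s, so DNA covers 30 cm in just under three minutes. Particles arrive well afterwards. Charge alone does not predict their delay, which may reflect different streamlines. The evidence is limited, so include the controls below.

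1. Rinse that capillary for one minute with dynamic neutral coating instead of NaOH.
2. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
3. Add 10% by volume of 1:100 dye to intact sample, and inject at 1 psi for 10 seconds.
4. **Apply −10 kV with 0.6 psi forward pressure**, exciting at 488 nm and detecting at 520 nm. Expect DNA at 2–3 minutes and particles at 4–7.5.
5. Check that plasmid spikes enlarge the early peak proportionally.
6. Disrupt another aliquot for ten minutes at room temperature with 10–50% propanol, choosing a level where release plateaus. Stain and run it for total DNA.
7. Calibrate both early peaks against matrix-matched plasmid standards and correct for dilution. Area shares overstate free DNA because encapsulated DNA is dimmer.

Validate recovery and linearity, remembering that "free" may include external DNA–lipid complexes. With concentrations in ng/µL, pipette 100/(total − free) µL per well.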